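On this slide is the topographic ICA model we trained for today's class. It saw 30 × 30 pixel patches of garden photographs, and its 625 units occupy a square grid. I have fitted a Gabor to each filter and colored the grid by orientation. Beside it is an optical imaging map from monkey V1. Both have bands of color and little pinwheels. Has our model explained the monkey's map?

To answer, we need to ask where each unit is looking. Move across the monkey's cortex and you move smoothly across the visual field. Our model seats units together because their response energies correlate, which preserves position only locally. This red island and that faraway green one may be watching the same pixels at right angles.

So we move the units into visual space. Throw out any whose mean absolute fitting error is more than 12.5% of the filter's range. Put a dot at each survivor's fitted center, give it a color that wraps around at 180°, and don't smooth. Keep the grid alongside, but judge by the dots. That change of coordinates is the thing to remember today.

Now we attach a number. Cut orientation into four equal ranges, and later repeat with five and six. If a class has M members, divide the patch into B equal boxes, choosing B close to M. Call each box's fraction of the dots p, and add up p log(pB), counting empty boxes as zero. That sum, D, is the Kullback–Leibler divergence from a regular lattice. Scatter M points uniformly over the same region 10,000 times, compute D each time, and find your percentile.

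An unremarkable percentile means you have detected no domains. The bottom 5% means that like orientations are spread more evenly than chance. Neither supports a monkey-like map. A high percentile settles nothing yet, since all the centers might be bunched, so hold them still and shuffle their orientations as a control. Also plant artificial domains, with our unit count, field size and realistic scatter, and make sure you recover them.

You should expect salt and pepper from standard topographic ICA. The evidence covers a narrow range of images and lacks a matching test in animals, so run your own configuration. Go on to spacing and pinwheels only if domains remain. And don't call a failure rodent-like, because rodent cortex lacks the domains on this grid.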